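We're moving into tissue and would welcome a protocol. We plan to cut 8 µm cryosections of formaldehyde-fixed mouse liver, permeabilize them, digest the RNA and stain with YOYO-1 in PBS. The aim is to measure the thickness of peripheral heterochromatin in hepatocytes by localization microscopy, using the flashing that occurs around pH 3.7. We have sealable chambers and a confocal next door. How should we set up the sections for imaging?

Your specimen has to pass between two very different chemical environments with its proportions intact. People tend to trust fixation for that, but a fixed structure can deform on the way, and the pace of the passage may matter as well as the destination.

For you, the passage is a fall of nearly four pH units. When cultured human cells fixed in formaldehyde meet that fall abruptly, their nuclei are roughly 40% smaller in volume ten minutes later. This happens even in almost salt-free water, where you'd predict expansion. The cause is unknown and the evidence slim, and tissue may behave differently. But pouring on acid could well make your heterochromatin layer look too thin.

I'd generate the acid slowly inside the chamber, which gives cultured cells much less distortion and cleaner localization data. Make up PBS with 10% glucose, 0.5 mg/ml glucose oxidase and 40 µg/ml catalase just before use, and seal the sections in it. Monitor pH over a spare section, expecting about 3.7 by five hours. Record when fluorescence has dropped to around a fifth and single flashes are distinct. Before committing the whole series, use that confocal to confirm that individual hepatocyte nuclei keep their volumes through the wait.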